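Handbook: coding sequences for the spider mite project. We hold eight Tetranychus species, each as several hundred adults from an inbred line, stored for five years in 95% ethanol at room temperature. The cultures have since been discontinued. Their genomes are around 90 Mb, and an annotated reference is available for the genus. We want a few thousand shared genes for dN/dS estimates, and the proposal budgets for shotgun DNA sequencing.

A hasty gene set would count gene fragments and host plant sequences as mite genes, so the assemblies need screening. The proposed sequencing is nevertheless sound.

1. Confirm that DNA suits the genomes. When genomes are large and unsequenced, as in many spiders, shotgun reads mostly cover noncoding DNA and genes split across contigs. It then pays to try TRIzol extraction and amplified cDNA first, because RNA can survive years in 95% ethanol. These mites have compact genomes and a related reference, so proceed with DNA.
2. Set aside vouchers and extract DNA from a pool of each line, because single mites yield little.
3. Check fragment sizes, then sequence paired ends to roughly 50-fold coverage. This supports assembly and takes only about 4.5 Gb per species.
4. Assemble, remove plant and microbial contigs, and annotate using the reference proteins, which help locate exons.
5. Check complete and fragmented BUSCOs, then align single-copy orthologs by codon. Exclude broken gene models, because misalignment can inflate dN/dS.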